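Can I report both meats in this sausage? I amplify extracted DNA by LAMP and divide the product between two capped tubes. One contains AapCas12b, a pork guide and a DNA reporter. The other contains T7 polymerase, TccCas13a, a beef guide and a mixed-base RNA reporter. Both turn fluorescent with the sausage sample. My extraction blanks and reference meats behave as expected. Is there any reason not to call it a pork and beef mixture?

Once activated, AapCas12b can cut mixed-base RNA reporters as well as DNA, which can imitate a Cas13a positive when the two share a reaction. That interference appears in some laboratories and not others, so if you ever merge your reactions, first check whether pork alone lights the RNA channel.

You divide the product before detection, however, so Cas12b never meets the beef reporter. Keep your enzymes and reporters, read each tube against its own controls, and report that both pork and beef DNA were detected.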